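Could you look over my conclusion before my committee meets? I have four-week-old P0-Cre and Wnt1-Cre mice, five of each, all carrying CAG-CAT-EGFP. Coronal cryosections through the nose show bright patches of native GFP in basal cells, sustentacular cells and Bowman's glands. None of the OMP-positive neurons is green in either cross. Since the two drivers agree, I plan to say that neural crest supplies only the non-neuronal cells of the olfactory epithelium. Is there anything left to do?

Yes, you need a second reporter. Your crosses share CAG-CAT-EGFP, so they share its blind spots. With either driver it can leave postnatal receptor neurons unlabelled among bright neighbours, yet P0-Cre with ROSA26-lacZ labels some of those neurons. Green basal cells beneath uniformly dark neurons are a warning, because basal cells normally produce neurons.

Here is my plan, in which the first two steps matter most.

1. Breed P0-Cre to ROSA26-lacZ, which changes both locus and promoter. Score neurons in that cross and keep your EGFP mice for comparison.
2. Find out what each reporter can show. Cross it to a germline Cre and, at four weeks, calculate labelled OMP-positive cells divided by all OMP-positive cells. Repeat for your other cell types. A value well below 100% makes that negative uninformative. You also need evidence of recombination when your driver acts, so any late-acting or inducible driver needs a control Cre acting at that stage.
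3. Replace native fluorescence with antibody detection for both reporters. Anti-β-galactosidase with tyramide amplification works alongside OMP staining. Set thresholds on identically processed Cre-negative littermates.
4. Cover the septum and turbinates from front to back, since large blank areas separate clusters. Give fractions per mouse, cell type and reporter.
5. If the reporters disagree, sort the dark neurons and test for the recombined allele by genomic PCR. Finding it points to failed expression or detection. Not finding it leaves past Cre exposure open.
6. Before calling labelled neurons crest-derived, put Wnt1-Cre on the validated reporter, look for Cre expression in the epithelium and ideally trace without Cre. Avoid relying on P0-Cre for ensheathing cells, which express P0 themselves.

Labs have had mixed results, and CAG silencing is only a possible explanation, so let your own controls decide. For now, tell your committee that the neurons' origin is unresolved.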